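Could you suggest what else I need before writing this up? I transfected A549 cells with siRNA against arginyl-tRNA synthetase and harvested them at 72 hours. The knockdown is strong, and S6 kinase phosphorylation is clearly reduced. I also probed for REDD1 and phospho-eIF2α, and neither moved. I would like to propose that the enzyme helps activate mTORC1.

Your priority is to measure protein synthesis at 72 hours. Neither marker is a rate, and both can stay flat in cells translating at about a third of normal. How often that happens is unknown, so your cells need their own test.

1. Give knockdown and non-targeting cultures [³⁵S]methionine/cysteine for two hours with full nutrients and serum. Pretreat background wells with 100 µM cycloheximide for 30 minutes.
2. Normalize acid-precipitable counts to cell number. Subtract background from both conditions, then divide knockdown by non-targeting.
3. Do likewise for a second synthetase depleted equally well. If it spares translation, its normal signaling says nothing about specificity. Include mTOR knockdown to estimate how much slowing could follow from weaker signaling.
4. If synthesis drops, bracket the drop with cycloheximide doses maintained for 72 hours, changing drug and medium daily. Confirm using lactimidomycin.
5. Compare phosphorylated/total S6 kinase, and show the total too.

Should the inhibitors mimic your siRNA, reduced translation may suffice. Otherwise your proposal survives, alongside selective loss of an mTORC1 regulator.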